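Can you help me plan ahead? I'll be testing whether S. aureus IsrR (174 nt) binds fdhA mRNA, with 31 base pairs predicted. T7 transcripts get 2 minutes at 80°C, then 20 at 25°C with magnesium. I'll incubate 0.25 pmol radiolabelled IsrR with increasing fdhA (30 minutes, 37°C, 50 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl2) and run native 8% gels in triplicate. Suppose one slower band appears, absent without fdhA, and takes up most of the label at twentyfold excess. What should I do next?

If this shift eventually proved misleading, the step your no-fdhA lane couldn't see would be the two RNAs associating through something other than the predicted helix. General stickiness is one possibility, but it would have to capture most of the probe at modest concentrations. Assuming a 10 to 20 µL reaction, twentyfold excess is only roughly 250 to 500 nM. At 37°C in 50 mM NaCl and 5 mM magnesium, short accidental duplexes seldom survive electrophoresis, and aggregation tends to produce smears or label in the wells. One discrete, titratable band is much more likely to be a defined complex, particularly if you refold the RNAs separately.

The other gap is that a real complex needn't use all 31 predicted pairs. A shorter seed may supply most of the stability. That would refine your model without overturning the binding result, but it affects mutant design, because a long interaction can tolerate one or two substitutions.

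I would take the result as good evidence of direct binding in vitro and move on to mapping it. Choose an fdhA concentration giving a partial shift, and show that excess unlabelled IsrR competes while an unrelated RNA of similar length does not, adding competitors together with the probe. Then substitute a block of bases in the strongest predicted pairing segment of each RNA, checking that the predicted folds are preserved. I expect either mutant to weaken binding, and restoration with the compensatory pair would establish the site. After that, test regulation in S. aureus with an fdhA leader translational reporter under a constitutive promoter, comparing wild type, an isrR deletion, and complementation with normal or pairing-defective IsrR. Use iron limitation so that IsrR is expressed, and measure reporter output as well as mRNA, since translation can be blocked without the transcript being degraded.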